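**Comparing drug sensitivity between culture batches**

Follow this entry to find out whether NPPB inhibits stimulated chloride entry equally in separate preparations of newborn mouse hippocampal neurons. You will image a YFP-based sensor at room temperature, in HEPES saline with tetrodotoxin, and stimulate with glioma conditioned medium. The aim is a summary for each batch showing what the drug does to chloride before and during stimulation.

Expect two effects: NPPB reduces the evoked response in these cultures, and it raises the resting signal. Subtracting the second as drug interference risks erasing a real chloride change. Step 4 is the essential control.

1. **Record matched vehicle for at least 4 minutes.** This provides a reference that includes the solvent.

2. **Apply 40 or 100 μM NPPB alone for 3–4 minutes.** Use one dose across batches. The wait lets the signal settle, so that the drug's own effect is not counted as part of the response.

3. **Stimulate with the drug still present.** Save the resting shift and the evoked change separately, because they move in opposite directions relative to controls.

4. **Repeat the vehicle and drug periods in 8 mM chloride.** Use 147.5 mM sodium gluconate and 2.8 mM potassium gluconate in place of NaCl and KCl, with calcium chloride and magnesium chloride unchanged at 2 mM each. This asks whether the rise needs external chloride, whatever its mechanism. Low chloride largely abolishes it. The basis for that expectation is a small number of cells, with no accompanying pH measurement.

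5. **Investigate pH and optics if the rise remains.** NPPB is a protonophore, and acidification quenches YFP just as chloride does.

6. **Interpret evoked changes alongside current clamp.** Look for a shifted resting potential and a blunted depolarization to the medium. NPPB depolarizes these cells by around 10 mV, and voltage helps set the driving force on chloride.

7. **Require imaging under gramicidin voltage clamp before blaming depolarization.** The drug may drive chloride through routes that stay open, or it may hinder extrusion. Neither step 4 nor step 6 separates those possibilities.

8. **Complete the batch summary.** When the rise is lost in gluconate, enter it as a probable increase in resting chloride, next to the percentage inhibition of the evoked response.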